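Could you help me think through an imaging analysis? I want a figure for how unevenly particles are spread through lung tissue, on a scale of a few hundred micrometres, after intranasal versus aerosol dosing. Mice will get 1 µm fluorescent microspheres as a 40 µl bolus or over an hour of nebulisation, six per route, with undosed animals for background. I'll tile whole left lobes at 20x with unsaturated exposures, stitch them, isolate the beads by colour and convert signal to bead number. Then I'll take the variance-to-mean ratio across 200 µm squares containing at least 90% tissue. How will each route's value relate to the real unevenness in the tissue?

Each value should faithfully reflect unevenness at the scale you chose. Random scatter gives a ratio near 1. Expect the aerosol to lie closer to that, and the intranasal bolus far above it, because liquid floods some airway territories and misses others.

Could the grid itself create or hide the pattern? A 200 µm square averages over individual alveoli but preserves patches a few hundred micrometres across, which are the ones you want. The coverage rule excludes lobe edges and large holes that would otherwise count as bead-free tissue. Retained squares differ in tissue area by at most about 10%, giving a coefficient of variation of roughly 3%. That adds only about 0.1 to the ratio at 100 beads per square, and it applies to both routes.

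Calculate one ratio per mouse and compare the two groups of six. Report mean beads per square alongside it, since the excess above 1 scales with bead load. Dividing that excess by the mean lets you compare patchiness when the delivered doses differ.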